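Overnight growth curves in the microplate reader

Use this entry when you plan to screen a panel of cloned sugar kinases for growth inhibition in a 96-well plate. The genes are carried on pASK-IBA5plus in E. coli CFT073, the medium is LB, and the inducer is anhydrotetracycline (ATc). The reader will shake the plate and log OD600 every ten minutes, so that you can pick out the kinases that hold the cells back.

1. Load the plate without ATc, using three independent cultures of each construct, the empty vector and plasmid-free cells. Premixing inducer is convenient, but 0.2 µg/mL from inoculation slows this host in LB even when the vector has no insert. Harmless kinases could look inhibitory.
2. Give each culture paired wells, so that one can stay uninduced.
3. Calibrate the reader against a cuvette, because the light paths differ.
4. At a cuvette-equivalent OD600 of 0.5, pause and add ATc to 0.2 µg/mL in one well per pair. This step matters most. Induction at this density causes no detectable empty-vector slowdown, yet still reveals growth arrest.
5. Confirm that induced and uninduced empty-vector traces overlap in your plate. Plasmid-free wells cannot substitute, since this dose does not significantly affect them.
6. Score each kinase against the empty vector induced at the same density. Few doublings remain and mild effects may escape notice, so record negatives as "no inhibition detected" and follow up the constructs that fall clearly below that control.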